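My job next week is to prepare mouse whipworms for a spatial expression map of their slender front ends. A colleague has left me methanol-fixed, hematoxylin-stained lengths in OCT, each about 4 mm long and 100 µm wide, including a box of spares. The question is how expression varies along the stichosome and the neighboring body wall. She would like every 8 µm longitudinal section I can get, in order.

I should re-embed each piece on OCT that I have already sectioned flat on the chuck. That puts the worm itself parallel to the blade's travel, whereas truing up the original block would leave it at whatever angle it froze.

There is very little margin. Taking (d − L tan θ)/t, with width d, length L, tilt θ and thickness t, I get about twelve complete sections from a level piece, three or four at 1°, and none at 1.5°.

I'll begin by freezing a pad of empty OCT and cutting until I have an unbroken face bigger than the worm. Then I'll lock the head angle and ink the chuck's rotation. If either changes afterward, I've lost my reference plane.

Following the purple stain, I'll retrieve a piece without letting it warm and pare away all the old OCT I can. A crumb beneath one end would bring the slope back. The whole length must touch the pad, so a curved piece gets just enough softening to lie down. I'll cover it with a small amount of chilled OCT and freeze it right away, taking care that the pad doesn't melt.

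After retracting the head, I'll match the ink mark, wait for the temperature to even out, and advance at 8 µm, saving sections from the first hint of tissue. They can share a capture area, provided their OCT borders don't overlap and weaken adhesion. I want both ends within a few cuts. A short patch creeping along the body means tilt, and scattered patches suggest a bow.

This hasn't been widely validated, so I'll rehearse on the spares. I'll also compare RNA integrity numbers for re-embedded and untouched material, combining sections from two or three pieces in each extraction.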